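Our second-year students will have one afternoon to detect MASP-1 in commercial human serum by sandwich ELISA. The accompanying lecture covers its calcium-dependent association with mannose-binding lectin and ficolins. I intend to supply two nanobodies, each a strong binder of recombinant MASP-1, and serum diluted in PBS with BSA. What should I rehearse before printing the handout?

Rehearse the serum step, since binding recombinant protein does not guarantee a signal there. A comparable pair against C1r binds purified C1r/C1s well but detects serum C1r only with EDTA, which seems to expose it by separating the C1 complex.

To learn whether your pair follows suit, put serum, MASP-1-depleted serum and non-saturating recombinant MASP-1 on one plate in duplicate, with and without 5 mM EDTA. Write EDTA into the handout only if it boosts serum, keeps depleted serum near background and leaves recombinant protein detectable. Failing that, retain your diluent and investigate other causes of any weak signal.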